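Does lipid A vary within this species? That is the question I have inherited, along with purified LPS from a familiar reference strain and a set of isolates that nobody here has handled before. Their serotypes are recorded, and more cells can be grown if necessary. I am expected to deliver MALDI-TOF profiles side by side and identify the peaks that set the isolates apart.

I should verify cleavage for every new isolate before committing its main sample. A recipe that suits several strains can leave another largely intact, and good peaks prove little because uncut LPS is nearly invisible.

The trial treatment is one hour at 100°C in 1% each of acetic acid and SDS, with the reference alongside. After SDS-PAGE and silver staining of matched loads, the treated ladder should be weaker than a tenth of the untreated sample. For rough LPS, I will follow the intact band.

Resistance calls for a time course. I will sample every hour for four hours with both reagents at 2%, proceed to 4% only if needed, and choose the least severe conditions that erase the ladder. Reports of resistance are few, so my own gels must decide.

Escalation also requires a matching spectrum from an independent preparation, cleaved in 1 M acetic acid at 100°C for 1.5 to 4 hours. Before calling missing phosphate (80 Da), aminoarabinose (131 Da) or acyl chains biological, I will see whether the stronger treatment removes them from the reference.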